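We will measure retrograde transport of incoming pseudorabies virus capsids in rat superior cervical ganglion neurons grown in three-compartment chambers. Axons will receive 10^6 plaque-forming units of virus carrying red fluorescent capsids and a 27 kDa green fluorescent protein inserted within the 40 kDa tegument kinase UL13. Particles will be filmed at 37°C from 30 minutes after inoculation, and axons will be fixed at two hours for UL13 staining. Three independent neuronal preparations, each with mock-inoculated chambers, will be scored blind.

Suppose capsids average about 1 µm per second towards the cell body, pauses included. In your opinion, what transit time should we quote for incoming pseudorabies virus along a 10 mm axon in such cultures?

At 1 µm per second, 10 mm takes 10,000 seconds, or about 2.8 hours. Your average already includes pauses, so it needs no further correction for them, provided it represents net movement towards the cell body.

The main question is whether the tagged virus is representative. Adding 27 kDa within a 40 kDa kinase could well impair UL13, but changing the transit time would require that defect to alter motor recruitment or activity. Retrograde transport depends chiefly on dynein and the capsid-bound inner tegument, particularly UL36 and UL37. UL13 is dispensable for growth in culture and is not a recognised core part of that machinery. The added mass is tiny beside a capsid, and any extra drag is negligible against the force the motors provide. Your speed is also in the usual range for incoming alphaherpesvirus capsids. Moving the estimate by an hour would take a speed difference of roughly 25 to 55 per cent, and there is little reason to expect that from this tag.

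The other consideration is that you are extrapolating from short tracks, and fixation at two hours comes before a typical capsid could cover 10 mm. This would matter if capsids slowed markedly along the way, but retrograde transport is sustained over long distances, so a pause-inclusive average is a reasonable basis. You simply should not expect most capsids to have completed that distance in the fixed samples.

I would quote about 3 hours for 10 mm at 37°C, described as an estimate from the measured mean speed of 1 µm per second (2.8 hours by calculation). That is the axonal travel time for capsids undergoing transport, excluding entry and nuclear delivery, and individual particles will arrive somewhat earlier or later.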